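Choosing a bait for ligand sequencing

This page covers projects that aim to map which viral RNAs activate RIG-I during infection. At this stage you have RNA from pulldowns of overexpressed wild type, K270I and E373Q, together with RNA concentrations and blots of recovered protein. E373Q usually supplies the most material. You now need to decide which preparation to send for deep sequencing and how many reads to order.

1. Choose wild type for ligand discovery. Expect E373Q RNA to be essentially non-stimulatory despite its abundance. Without ATP hydrolysis, RIG-I apparently remains trapped on host RNA and largely misses viral ligands.
2. Do not simply triple the reads to compensate for a tripled yield. That calculation assumes viral capture is unchanged, and neither extra depth nor rRNA depletion restores molecules that were never bound.
3. Before making libraries, transfect 250 ng of each RNA per well of reporter cells in a 24-well plate. Include an irrelevant-protein pulldown for background and wild-type dilutions for calibration.
4. Multiply relative activity per mass by the mutant-to-wild-type RNA yield per recovered protein. A product far below one indicates lost stimulatory RNA. A background reading supports only an upper bound.
5. Judge K270I separately. Its defect is in ATP binding, and its RNA should stimulate about as well as wild type's.
6. Measure viral RNA in inputs and pulldowns by RT-qPCR before fixing read depth. Displacement by host RNA is inferred, and reporter activity does not count viral molecules.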